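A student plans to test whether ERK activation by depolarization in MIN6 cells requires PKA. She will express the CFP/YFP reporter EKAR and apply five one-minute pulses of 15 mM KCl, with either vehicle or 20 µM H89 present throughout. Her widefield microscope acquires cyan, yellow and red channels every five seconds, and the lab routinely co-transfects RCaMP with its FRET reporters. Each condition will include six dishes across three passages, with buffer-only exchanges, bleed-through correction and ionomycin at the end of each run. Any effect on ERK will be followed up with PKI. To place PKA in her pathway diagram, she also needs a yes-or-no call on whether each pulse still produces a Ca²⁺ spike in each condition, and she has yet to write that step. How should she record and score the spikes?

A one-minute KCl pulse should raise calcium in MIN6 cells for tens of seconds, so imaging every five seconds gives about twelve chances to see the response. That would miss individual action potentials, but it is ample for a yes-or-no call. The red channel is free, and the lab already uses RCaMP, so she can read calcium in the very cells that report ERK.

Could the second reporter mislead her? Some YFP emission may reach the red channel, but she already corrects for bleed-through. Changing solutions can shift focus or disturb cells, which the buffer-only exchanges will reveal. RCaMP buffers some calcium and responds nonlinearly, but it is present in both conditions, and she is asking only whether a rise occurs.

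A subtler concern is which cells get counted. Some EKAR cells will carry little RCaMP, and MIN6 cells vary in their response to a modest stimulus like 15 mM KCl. Even with plenty of sensor, how small a rise could she see? RCaMP's affinity can be around a micromolar, roughly ten times resting calcium or more. PKA supports calcium entry, so H89 could reduce an already modest response until it slips below detection while still occurring at every pulse. Brightening with ionomycin would show only that a huge rise is visible. A flat red trace therefore cannot supply her no.

I would score the spikes in parallel dishes expressing a sensor suited to small rises, such as YC-Nano50, together with RCaMP. EKAR must be left out of these because it occupies the same cyan and yellow channels. She should run the same five pulses with and without H89, and count each reversible, pulse-locked increase in yellow/cyan ratio that exceeds those from buffer exchanges.

A response in that sensor alone means that spikes persist, though not necessarily at their usual size. If both stay flat, she can report no detectable spikes, provided the high-affinity sensor still has room to rise from rest.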